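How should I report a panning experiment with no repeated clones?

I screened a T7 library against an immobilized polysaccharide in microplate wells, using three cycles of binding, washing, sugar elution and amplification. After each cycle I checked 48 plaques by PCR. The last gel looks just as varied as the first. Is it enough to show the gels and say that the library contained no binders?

Accepted answer: Gels like yours arise whenever every clone is still too scarce to be picked twice, which can happen while selection is working. Each cycle multiplies a binder's odds, f/(1−f) for fraction f, by a net factor E. With carbohydrates, E may be merely 10–15. A clone could climb from 10⁻⁷ to one in 3,000 over your three cycles, yet its chance of appearing even once, 1−(1−f)^48, would be below 2%.

You therefore cannot claim a negative yet. Solve n = log(target odds / starting odds) / log(E) for a 10% target. You get five or six cycles from 10⁻⁷ and six or seven from 10⁻⁸, so extend to eight. Then sequence recurring bands and confirm binding with purified protein.

You will lose diversity along the way, but diversity that you cannot sample gives you no hits. Archive the intermediate pools, where deep sequencing could detect binders earlier.

That range for E has not been widely established. Before reporting any negative, measure it with a known binder diluted into insertless phage at the lowest frequency you hope to detect.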